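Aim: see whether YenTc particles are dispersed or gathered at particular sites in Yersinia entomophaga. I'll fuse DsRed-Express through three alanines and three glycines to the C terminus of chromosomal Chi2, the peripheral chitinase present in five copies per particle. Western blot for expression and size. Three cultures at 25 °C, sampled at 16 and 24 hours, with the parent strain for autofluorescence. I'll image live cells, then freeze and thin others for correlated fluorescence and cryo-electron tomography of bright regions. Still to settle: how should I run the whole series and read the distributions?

Let's draw five tags on each particle. DsRed-Express supplies colour, but it is also an obligate tetramer, so it can join Chi2 subunits on different particles. Five attachment points and four-way connectors make a network, and our short flexible linker won't prevent that. With every Chi2 tagged, clustering is likely. The Western would still show the right size, and tomography of bright regions would seemingly confirm clusters we had created.

Could the tag instead block assembly? That is less likely on a peripheral subunit, though free tagged Chi2 would also glow. Handling matters too: pellets and sealed slides run short of the oxygen needed for chromophore maturation, but brief waits won't move existing signal.

So we should swap to a monomeric tag such as mScarlet-I and check incorporation on a native gel. We then sample the three cultures at 16 and 24 hours, imaging and freezing promptly, and score diffuse versus focal signal within expressing cells. We also take tomograms of dim regions and of the untagged parent, where these large particles are recognisable directly. We call clustering real only if untagged cells show it. Foci unique to DsRed-Express are tag artefacts.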